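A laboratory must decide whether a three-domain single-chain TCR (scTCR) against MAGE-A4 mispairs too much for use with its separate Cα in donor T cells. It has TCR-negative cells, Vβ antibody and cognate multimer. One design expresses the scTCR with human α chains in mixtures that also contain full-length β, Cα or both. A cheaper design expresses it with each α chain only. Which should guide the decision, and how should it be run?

Model answer. The designs differ in whether the unwanted interaction faces opposition. When binding partners are shared, the yield of any one complex depends on the alternatives. An assay that removes those alternatives measures the capacity to associate, and overestimates association in the complete system.

In donor cells, β sequesters α and the supplied Cα competes for the scTCR. The cheaper design has neither, and nearly any lone α then rescues surface expression. It could reject a useful receptor for behaviour common to the format.

The first design should guide the decision. It should use the parental α and several unrelated ones, since their strengths differ, and a nonparental β from another Vβ family. The scTCR alone sets background, and the scTCR with Cα sets intended assembly. Vβ staining with α and β measures mispairing under competition. Once Cα is included, multimer must be read instead.

The laboratory should also test a CDR3α-silenced scTCR, shown to retain surface expression with Cα while losing binding. Intact parental α can restore that binding only by replacing Vα, whereas an unsilenced construct may bind by borrowing Cα. As no cutoff is established, differences should be judged against replicate variation. Rejection should depend on mispairing that survives β and Cα, confirmed in primary T cells.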